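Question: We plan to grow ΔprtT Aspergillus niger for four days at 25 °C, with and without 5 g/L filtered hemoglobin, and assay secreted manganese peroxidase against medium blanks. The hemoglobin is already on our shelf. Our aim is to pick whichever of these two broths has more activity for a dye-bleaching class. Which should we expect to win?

Best answer: Probably the hemoglobin broth, perhaps by tenfold or more.

A comparison with nothing lumps together all of an additive's effects, which misleads when you credit just one. People credit hemoglobin's heme, yet heme-free soy or skim milk at 5–7.5 g/L can do as well, even in ΔprtT strains. Hemin may fail, and albumin is too weak a substitute to expose the error.

But you are only choosing a broth, and the enzyme bleaches dye whatever raised its titre. Supplement results vary between labs, and your two conditions are the check you need. Run them as planned, subtract the blanks and use the more active one.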